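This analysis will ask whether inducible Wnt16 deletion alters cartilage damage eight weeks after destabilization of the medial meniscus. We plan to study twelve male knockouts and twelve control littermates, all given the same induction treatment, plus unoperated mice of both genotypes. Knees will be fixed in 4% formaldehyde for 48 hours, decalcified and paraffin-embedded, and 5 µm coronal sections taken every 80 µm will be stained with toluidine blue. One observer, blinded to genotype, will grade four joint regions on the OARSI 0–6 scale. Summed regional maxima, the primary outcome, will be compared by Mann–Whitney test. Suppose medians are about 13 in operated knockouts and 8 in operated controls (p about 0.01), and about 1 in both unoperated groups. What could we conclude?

Let's list what separates the operated groups besides Wnt16. Sex, litter background, induction treatment and processing are shared, but presumably only the knockouts carry active Cre. Could that damage cartilage by itself? Our unoperated knockouts score about 1, just like their controls, so we have no sign of it. Cre would have to be harmless at rest yet add five points after injury. That is possible, and induced Cre-only mice would test it, but it is an unlikely explanation after a brief induction.

Now, do the measurement errors cancel? Sections 80 µm apart can miss the deepest point of a lesion, and taking maxima favours knees with more usable sections. With the same sampling in both genotypes, however, we have no reason to expect a bias averaging more than one grade in each of four regions. Likewise, decalcification can weaken toluidine blue staining, but stain loss alone earns only 0.5 per region, or two points in total. Scores of 8 and 13 out of 24 reflect structural damage, and our blinded observer applies the same standard to both.

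We can therefore conclude that induced Wnt16 deletion worsens cartilage damage eight weeks after meniscal destabilization in male mice, by about five points in median summed score, without evident spontaneous damage over that period. This supports a protective role for Wnt16 after joint injury. It does not tell us whether that protection acts directly on cartilage or through bone or synovium, or whether females respond similarly.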